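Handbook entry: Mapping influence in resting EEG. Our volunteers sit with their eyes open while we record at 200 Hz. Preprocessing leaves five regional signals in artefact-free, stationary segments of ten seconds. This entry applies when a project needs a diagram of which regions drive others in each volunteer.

A quick partial directed coherence (PDC) analysis may show rich connectivity that does not exist. A few nonlinear couplings can corrupt edges throughout the diagram.

1. Compute PDC with at least 100 phase-randomised surrogates, choosing autoregressive order by the Bayesian information criterion. Treat it as provisional, because these false edges can pass.

2. Also run partial mutual information on mixed embedding (PMIME) over all plausible delays, keeping nonzero scores. It selects informative past values without assuming linearity.

3. Compare edge counts and positions. Where PDC is much denser and sharply different, suspect nonlinearity and distrust all of it, since errors spread. Nonlinear systems favour PMIME.

4. Ask whether coupling is restricted to a band, such as alpha. PMIME itself can fail then, so disagreement is not proof. Use PDC for linear band-limited coupling, and mark nonlinear band-limited cases unresolved.

5. Validate locally, because published experience is mixed. Generate about 100 realisations each of linear, quadratic and band-limited networks matching our segments' length and spectra. Absent edges should appear no more often than roughly your significance level.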